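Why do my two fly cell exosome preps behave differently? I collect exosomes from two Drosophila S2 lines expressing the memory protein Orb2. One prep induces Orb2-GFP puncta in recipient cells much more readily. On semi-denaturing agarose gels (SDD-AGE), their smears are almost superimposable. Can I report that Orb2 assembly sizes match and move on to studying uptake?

**Best answer:** SDD-AGE is the customary comparison, but it preserves only SDS-resistant assemblies and separates small oligomers poorly. Matching smears can hide very different oligomer populations. Cross-link the exosomes before they meet detergent.

Suspend them in PBS, without Tris, and match them for Orb2 content. Add 5 µL of fresh 0.015% glutaraldehyde to 10 µL of intact vesicles, giving 0.005%. After 15 minutes at 37°C, quench with 1 µL of 1 M Tris-HCl, pH 8. Denature in SDS sample buffer, run a 4–12% Bis-Tris gel, and immunoblot, keeping the gel's top. Compare the shares of monomer, discrete oligomers, and larger material across independent preps.

Treat exosomes and lysate from cells carrying only soluble Orb2 identically. Such exosomes can smear even when their lysate does not, possibly through tight packing, so a smear alone cannot establish aggregation.

This recipe has limited support, from Sup35 NM, so titrate for Orb2 until oligomers appear while the soluble lysate stays monomeric. Count particles too, before linking size to activity.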